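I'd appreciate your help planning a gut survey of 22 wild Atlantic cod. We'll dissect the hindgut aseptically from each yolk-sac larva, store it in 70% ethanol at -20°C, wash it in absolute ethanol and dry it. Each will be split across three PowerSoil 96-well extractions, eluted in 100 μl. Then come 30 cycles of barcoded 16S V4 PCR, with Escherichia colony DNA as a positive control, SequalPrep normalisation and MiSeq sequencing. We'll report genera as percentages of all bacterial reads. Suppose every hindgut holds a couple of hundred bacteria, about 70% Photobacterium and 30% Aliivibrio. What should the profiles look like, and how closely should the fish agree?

Let's start with how much template reaches each PCR. Two hundred bacteria split three ways gives about 70 cells per extraction. These genera carry roughly ten 16S copies per genome, so that is about 700 copies in 100 μl with perfect recovery. Allowing for losses in washing and extraction, a few microlitres of eluate will probably contain somewhere between one and twenty copies.

That makes me worry about bacterial DNA from the kit, water and PCR reagents. To stay below a tenth of your reads, it would need to contribute no more than a copy or two per reaction, whereas backgrounds of roughly tens to hundreds are quite ordinary. Aseptic dissection won't remove it, and even slight carryover from the Escherichia control could outweigh a larva's contribution. You have no blanks listed to identify either source.

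So few molecules also make sampling noise large, and 30 cycles may yield very little product. SequalPrep can't restore the original proportions or bring very weak products up to the others, and reporting percentages of all reads puts every contaminant in the denominator.

I would expect weak or failed libraries, with those that work dominated by reagent and handling genera such as Ralstonia, Pseudomonas, Sphingomonas or Cutibacterium, and perhaps Escherichia. Photobacterium and Aliivibrio will probably be an erratic minority, sometimes absent, instead of 70% and 30%. The fish may look alike because they share a background, or differ through chance, and neither pattern would reflect their guts.

Before using the larvae, test a mock community of about 200 cells alongside dissection, extraction and PCR blanks. Use one low-input extraction per gut, elute in 10 to 20 μl, and check by 16S qPCR that samples clearly exceed blanks. If they don't, pool guts or use targeted assays for the two genera.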